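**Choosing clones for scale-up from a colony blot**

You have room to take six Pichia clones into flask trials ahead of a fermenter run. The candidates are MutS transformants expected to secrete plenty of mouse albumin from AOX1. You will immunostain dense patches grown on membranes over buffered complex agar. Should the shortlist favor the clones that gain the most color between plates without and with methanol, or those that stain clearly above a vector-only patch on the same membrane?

The detail that matters is the expected strong secretion from AOX1 on complex agar. In this format, an albumin-secreting GS115 MutS strain is as dark without added methanol as with 1%. Any candidate that behaves likewise would show almost no gain, so the first rule would rank it alongside nonproducers.

**Remedy.** Use the vector-only comparison, which separates the albumin producer from nonproducers even when methanol makes no visible difference.

1. Grow the empty-vector host on every membrane.
2. Remove the cells and develop the membranes together, taking early and late photographs to catch saturation.
3. If the control patch is dark, correct the assay background first.
4. Keep the clones that are clearly darker than the control.

Treat a methanol-free patch as a blank only after that clone proves no darker than the control on a sealed 0% plate kept away from methanol vapor.

**Before scale-up.** Patch color does not establish liquid yield. Run Western blots on small-culture supernatants, and give the six places to clones with confirmed product.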